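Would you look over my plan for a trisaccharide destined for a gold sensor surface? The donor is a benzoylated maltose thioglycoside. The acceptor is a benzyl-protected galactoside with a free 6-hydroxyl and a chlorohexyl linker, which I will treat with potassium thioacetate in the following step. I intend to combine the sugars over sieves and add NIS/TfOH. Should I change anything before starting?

Go ahead with the sugars premixed. That order becomes risky when the acceptor already contains a thioester, which the promoter probably attacks, and the donor then needs activating separately beforehand. Your linker is still an alkyl chloride during the coupling, so that concern does not apply.

Stir the acceptor with 1.2 equivalents of donor and sieves in dry dichloromethane, cool to −20 °C, and add 1.3 equivalents of NIS and catalytic TfOH. Follow by TLC, quench with base, wash with thiosulfate, and purify the trisaccharide before introducing the thioacetate.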